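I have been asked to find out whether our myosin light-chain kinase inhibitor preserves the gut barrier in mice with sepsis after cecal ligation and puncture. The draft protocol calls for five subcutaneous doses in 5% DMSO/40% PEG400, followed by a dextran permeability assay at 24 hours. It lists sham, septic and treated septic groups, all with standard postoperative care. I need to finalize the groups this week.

My septic and treated groups differ by five injections as well as by the inhibitor. That matters because repeated shots of this vehicle alone roughly halve gut leak in burned mice infected with *Pseudomonas aeruginosa*. My animals have no burn and a mixed infection, so I can't assume the same happens, but I should check. Otherwise I could credit the inhibitor with its carrier's work.

The septic controls will get vehicle in the same amount, at the same site and hours. Untreated mice can show what the injections contribute, but they can't be my reference for the drug.

Should I just reformulate? That might achieve nothing, as the benefit in burns could come from fluid rather than solvents. I'll first compare vehicle, matching saline and no study injections in drug-free septic mice, with standard care throughout and enough animals to see a worthwhile shift.

If vehicle clearly does better than saline, I'll look for a replacement and pilot that too. If a meaningful solvent effect is ruled out, I'll keep the recipe and its matched control.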